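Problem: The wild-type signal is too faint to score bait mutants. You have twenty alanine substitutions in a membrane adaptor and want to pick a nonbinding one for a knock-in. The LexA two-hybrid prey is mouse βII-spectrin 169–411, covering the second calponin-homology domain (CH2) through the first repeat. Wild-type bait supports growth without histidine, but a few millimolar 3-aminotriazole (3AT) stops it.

Rebuild the prey before scoring mutants. With so little signal, a mild defect looks like complete loss of binding. Your fragment lacks CH1 but retains the first helix of CH2, which can suppress binding. Deleting that helix can turn a marginal interaction into a strong one, whereas trimming the repeat leaves the inhibitor in place.

Clone residues 185–411, deliberately starting inside CH2. Plate this beside 169–411 with wild-type bait on 0, 1, 2, 5, 10, 50, 100 and 200 mM 3AT. Include empty-vector controls, and blot for both preys. Because a cut fold can be sticky, also test an equivalently truncated paralogue.

If the new prey is stronger and specific, run the mutants against it across the same series. Choose one that is normally expressed but falls to background. If there is no gain, your adaptor may need intact CH2 or simply bind weakly.

Tolerance of 3AT ranks the mutants without measuring affinity. A nonbinder in yeast may still function in cells, so test that before committing to the knock-in.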